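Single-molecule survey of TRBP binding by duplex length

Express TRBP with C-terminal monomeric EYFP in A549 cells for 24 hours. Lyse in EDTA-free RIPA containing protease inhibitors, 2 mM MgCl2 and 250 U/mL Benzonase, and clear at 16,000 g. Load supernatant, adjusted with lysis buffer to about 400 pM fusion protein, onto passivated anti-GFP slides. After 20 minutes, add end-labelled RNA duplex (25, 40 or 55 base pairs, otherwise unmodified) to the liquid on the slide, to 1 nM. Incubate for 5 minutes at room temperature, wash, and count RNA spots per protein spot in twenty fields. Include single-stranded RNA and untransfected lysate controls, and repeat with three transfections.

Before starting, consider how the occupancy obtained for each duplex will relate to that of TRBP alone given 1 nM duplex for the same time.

Imagine you finish with plenty of protein spots, clean controls and almost no bound duplex. The tag or lysate partners such as Dicer could shift binding, but monomeric EYFP sits away from the two main RNA-binding domains and the lysate is diluted, so neither is likely to abolish it.

The stronger suspect is the liquid receiving your RNA. Diluting with lysis buffer keeps Benzonase at 250 U/mL with its magnesium, and nothing is washed out first. Benzonase digests double-stranded RNA and works in RIPA. Your duplex amounts to roughly 15–35 ng/mL, against a nominal capacity of milligrams per millilitre in half an hour. Even allowing for detergent, room temperature and dilute substrate, extensive cleavage within five minutes is likely. TRBP covers only part of a duplex and slides along it, so it won't reliably protect an end label. Both controls are expected to be dark, so neither reveals digestion.

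Expect occupancy far below that of TRBP alone, probably near background for all three lengths, with any trend confounded by label survival. After capture, wash thoroughly with nuclease-free buffer, including an EDTA wash, then add duplex in clean binding buffer. Confirm on a denaturing gel that RNA recovered from the slide is full length.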